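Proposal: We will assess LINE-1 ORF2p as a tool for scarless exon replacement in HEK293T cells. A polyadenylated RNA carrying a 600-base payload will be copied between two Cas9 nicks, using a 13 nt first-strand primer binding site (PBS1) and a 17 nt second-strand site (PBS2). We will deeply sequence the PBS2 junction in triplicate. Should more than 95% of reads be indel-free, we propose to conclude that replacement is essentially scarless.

Review: One end of the product is being asked to vouch for the other, although they arise in separate events. When an enzyme has a preferred foothold near one starting site, and tolerates imperfect primers, errors can concentrate there and leave the far end untouched.

That foothold here is the poly(A) tail, on which ORF2p apparently initiates the first strand despite a perfect match at PBS1. Your assay inspects only the second-strand end, so it would overstate precision, however many replicates agreed.

A score above 95% at PBS2 is entirely compatible with about 50% at a 13 nt PBS1. Please sequence both junctions and report each one's indel-free reads as a fraction of all its quality-passing reads, using broad gel cuts. Also redesign both sites to about 30 nt. Accuracy at PBS1 can then reach about 80% without an appreciable efficiency penalty, which 50 nt does carry. As support for those numbers is limited, base your claim on the measured accuracy of both redesigned junctions, with long reads confirming the payload between them.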